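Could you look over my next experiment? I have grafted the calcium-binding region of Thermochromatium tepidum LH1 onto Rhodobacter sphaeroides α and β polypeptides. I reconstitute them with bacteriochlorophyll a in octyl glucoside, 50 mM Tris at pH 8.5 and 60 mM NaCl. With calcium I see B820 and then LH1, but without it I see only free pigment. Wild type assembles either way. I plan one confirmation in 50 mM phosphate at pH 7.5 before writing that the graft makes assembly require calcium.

Make your confirmation a run without added salt. A marginally stable chimera can assemble without calcium near 0.02 M ionic strength yet show nothing at about 0.06 M. Using I = ½Σcz², with each ion's molarity c and charge z, your buffer is already 0.075 M. Phosphate would raise that to about 0.12 M and precipitate calcium. Wild type tolerates such buffers, so its success cannot clear yours.

Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without back-titrating, for about 0.015 M. Combine your matched polypeptides with pigment, and dilute octyl glucoside from 0.9% through 0.75% to about 0.64%, watching for the best B820. Divide the sample among no addition, 5 mM CaCl₂ and 15 mM NaCl, which matches the calcium salt's ionic strength. Chill to 4 °C and compare B820 and LH1 with free pigment.

If calcium-free complex appears, report calcium's fold enhancement and the ionic strength. Otherwise, write that none was detected under those conditions. These salt limits rest on little evidence, so add NaCl stepwise to find yours.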